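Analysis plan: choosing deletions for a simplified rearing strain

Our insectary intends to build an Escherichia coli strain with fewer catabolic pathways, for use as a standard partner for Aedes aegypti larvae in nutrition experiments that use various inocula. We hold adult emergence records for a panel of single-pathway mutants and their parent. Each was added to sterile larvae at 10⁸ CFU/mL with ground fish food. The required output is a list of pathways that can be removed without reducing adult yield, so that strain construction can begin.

No deletion will be approved until its mutant has been retested at about 10³ CFU/mL. Heavy inocula probably supply ready-made nutrients that cover for missing pathways, so even precise estimates from the existing records could lead us to remove something useful. This masking is known only for fatty acid degradation, and other pathways need testing.

Mutants and parent will be run together at 10³ and 10⁸ CFU/mL, with washed cells, doses verified by plating, equal food and uninoculated controls. If the parent performs unreliably, we will raise the low dose to the lowest that works. Individually housed sterile first instars will be scored daily for 14 days in five independent replicates. We will count viable bacteria in the water over time and in fourth instars.

We will fit the binomial model adult ~ strain * dose + (1 | replicate), with multiplicity-corrected comparisons against the parent within each dose. Losses with normal bacterial counts suggest a metabolic contribution and will be checked by complementation. A deletion qualifies, for this diet and dose, only if its low-dose confidence interval excludes a prespecified meaningful loss.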